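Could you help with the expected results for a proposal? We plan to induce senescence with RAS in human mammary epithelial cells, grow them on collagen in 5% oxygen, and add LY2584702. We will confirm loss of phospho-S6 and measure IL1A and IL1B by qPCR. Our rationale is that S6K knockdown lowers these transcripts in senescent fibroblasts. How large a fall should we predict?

Your rationale comes from removing a protein, while your experiment inhibits it, and a marker is all that connects the two. Such forecasts can fail because a marker reports one output of a target, and the outcome you care about needn't follow that output.

Here, a blank phospho-S6 lane would encourage you to expect the knockdown's effect on cytokines. You could promise too much, run too few cultures and miss a modest response.

In human fibroblasts undergoing RAS-induced senescence, the two readouts do come apart, for unknown reasons. Knocking down either S6K1 or S6K2 lowers cytokines with little change in phospho-S6, whereas LY2584702 suppresses phospho-S6 and lowers IL1A and IL1B only slightly. I would suspect the same in epithelial cells, but the evidence covers just one compound in one model.

Write in a slight reduction, say 20%, label it an assumption, and allow for no detectable change. Then propose a pilot that splits each independent induction between vehicle and drug, with combined S6K1/2 knockdown and Torin1 as positive controls. Let the drug's effect in your own cells set the final prediction.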